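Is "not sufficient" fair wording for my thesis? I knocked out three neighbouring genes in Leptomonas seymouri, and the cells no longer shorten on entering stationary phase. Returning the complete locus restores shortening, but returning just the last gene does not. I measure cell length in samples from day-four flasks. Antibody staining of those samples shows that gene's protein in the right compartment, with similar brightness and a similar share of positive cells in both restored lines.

Yes, that wording is fair. It becomes unsafe when protein is verified in culture but rescue is scored inside an insect, where an add-back may produce transcript without detectable protein. You measured protein and cell length in the same flask samples, so you already know the protein is present where rescue fails. Your complete-locus line shows that this expression level is compatible with rescue. Go ahead and state that the last gene alone is not sufficient to restore shortening in this knockout under your culture conditions.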